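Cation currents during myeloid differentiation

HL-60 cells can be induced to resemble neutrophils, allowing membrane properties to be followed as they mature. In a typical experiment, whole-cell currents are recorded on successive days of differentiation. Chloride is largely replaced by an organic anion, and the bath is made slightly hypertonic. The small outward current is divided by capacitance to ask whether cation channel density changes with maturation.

That quotient measures cation channels only if anions contribute little. In primary neutrophils, dialysis itself activates the so-called swelling-activated anion current, even as a cell shrinks. Large substitutes reduce it without abolishing it. Gluconate retains roughly a sixth of chloride's permeability, and aspartate should not be presumed better. A change in this background could pass for maturation of a cation conductance.

The remedy is to include 100 µM NPPB throughout conventional recordings, or to use amphotericin perforated patch. The latter also provides a way to test the blocker against the cation current. For conventional work, use gluconate on both sides and keep pipette ionic strength near 150 mM, calculated as I = ½Σcz² from each ion's concentration and charge. Replacing salt with sugar can enlarge the anion current severalfold.

Cell lines may differ from primary cells, so assess the residue at each stage. Late in a recording, exchange bath gluconate for chloride, matching free divalents and correcting junction potentials. A rise in outward current reveals unblocked anion channels.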